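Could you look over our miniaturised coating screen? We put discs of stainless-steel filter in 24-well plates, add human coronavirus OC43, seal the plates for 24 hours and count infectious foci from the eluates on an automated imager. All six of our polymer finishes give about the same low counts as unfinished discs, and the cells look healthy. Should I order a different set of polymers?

Keep these polymers for now. Bare steel filter can itself lower recoverable OC43 by four to five log during a wet day, so matching it does not show inactivity.

Rerun with at least three disc-free plastic wells, matching inoculum, time and recovery. Using mean log titres, plastic minus bare steel gives the metal's effect beyond natural decay. If that gap is large, retest with inocula left uncovered in the safety cabinet until just dry. Evidence for this comes from one filter material, so confirm that steel now tracks plastic before crediting any further reduction to a polymer.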